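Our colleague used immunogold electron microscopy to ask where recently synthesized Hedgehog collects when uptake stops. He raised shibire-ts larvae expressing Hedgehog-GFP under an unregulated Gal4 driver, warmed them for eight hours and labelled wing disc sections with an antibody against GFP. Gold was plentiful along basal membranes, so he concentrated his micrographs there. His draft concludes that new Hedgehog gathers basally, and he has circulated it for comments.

The labelling may be entirely real, but the antibody recognizes old and new protein alike. These discs contained a gradient before warming, and its redistribution or the greater total dose could explain the gold. Higher resolution cannot resolve that ambiguity. When expression begins with the block, Hedgehog forms apically biased puncta and lacks the basal membrane buildup. His chosen fields would miss much of that population.

The essential revision is to change the expression history. He should add Gal80ts, supply wild-type Dynamin and a fluorescent marker in the source, and transfer larvae from 18°C to 32°C for eight hours. His present genotype becomes the constitutive control, joined by uninduced and unblocked animals. Fixation should follow immediately, as cooling can let endocytosis resume.

He should then sample sections from the basal surface through the lumen, distinguishing peripodial cells, which may also express the construct. Sibling discs should go to the confocal for complete stacks at 0.5 µm intervals, with XZ projections guiding the choice of fields.

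Uninduced tissue will define background gold and the fluorescence thresholds. For the stacks, 0.03 µm³ is a reasonable initial minimum particle volume. He should measure shortest 3D distances to the marked source, normalize binned counts within each disc before averaging, and compare per-disc medians, 90th percentiles and fractions in the high-Patched stripe, about 8 µm wide.

Orthogonal views of phalloidin and Patched will test the block. Surface particles should predominate overwhelmingly, and cytoplasmic Patched-positive ones should disappear. Persistent continuous basal labelling would call for a check on leakage before warming.

The revised claim should remain modest. Evidence for the apical bias is qualitative, so he should verify it across his own discs. The protein is tagged and Gal4-driven, thin basal protrusions may not survive fixation, and neither microscope reveals the path taken.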